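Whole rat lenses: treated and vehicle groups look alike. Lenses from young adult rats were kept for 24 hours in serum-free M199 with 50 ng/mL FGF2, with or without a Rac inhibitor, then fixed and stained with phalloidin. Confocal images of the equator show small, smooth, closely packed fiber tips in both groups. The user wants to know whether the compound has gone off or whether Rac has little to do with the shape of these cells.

FGF itself suppresses the Rac-dependent protrusions on basal fiber tips, so the medium may have left your inhibitor little to remove. Intact mouse lenses stay near normal for a day with about 1 ng/mL FGF2. Even 5–25 ng/mL reduces protrusions further and crowds the tips, making explant differentiation doses a poor guide.

Those figures are largely qualitative and unconfirmed in rats, so calibrate before replacing the compound:

1. Culture vehicle lenses for 24 hours at 0, 0.5, 1 and 5 ng/mL FGF2.
2. Stain them alongside freshly fixed rat lenses, and align the images at the equatorial fulcrum.
3. Choose the closest match. In mice, this means smooth hexagons on the youngest fibers and lamellipodia farther back. Spikes and stress fibers among the hexagons suggest too little FGF2, while compressed tips without posterior lamellipodia suggest too much.
4. Give every group that dose, find the inhibitor's toxic concentration in that medium, and repeat below it.

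For NSC23766, start at 100 µM, since mouse fibers look abnormal at 200 µM.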